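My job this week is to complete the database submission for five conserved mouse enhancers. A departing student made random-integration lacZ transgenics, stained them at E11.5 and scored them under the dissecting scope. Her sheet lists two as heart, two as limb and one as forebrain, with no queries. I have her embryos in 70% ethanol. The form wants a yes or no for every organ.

Which entries can I defend? I see no reason to section routinely for limb or forebrain. The liver column bothers me, though. That organ's own colour and its position right below the heart probably conceal staining, and nobody knows how frequently. An absence of queries is no reassurance, because an overlooked domain raises none.

With only five enhancers, I will section them all, the cardiac pair first. I must keep xylene away from both embryos and slides, or I might dissolve what I am looking for. I will process by hand at 20 minutes a bath: ethanol at 80%, 95%, 100%, 100% and 100%, then paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0.

Next come 5 µm sections across heart and liver, viewed uncounterstained for signal and with H&E for anatomy. After checking that her original staining survived, I will search liver cells, including erythroblasts, against a nontransgenic control. Blue must recur on two sections, and a new domain means cutting more embryos, as three independent ones must agree.

I will submit positive/scorable counts with the method. Any negative liver left uncut gets "not detected in whole mount".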